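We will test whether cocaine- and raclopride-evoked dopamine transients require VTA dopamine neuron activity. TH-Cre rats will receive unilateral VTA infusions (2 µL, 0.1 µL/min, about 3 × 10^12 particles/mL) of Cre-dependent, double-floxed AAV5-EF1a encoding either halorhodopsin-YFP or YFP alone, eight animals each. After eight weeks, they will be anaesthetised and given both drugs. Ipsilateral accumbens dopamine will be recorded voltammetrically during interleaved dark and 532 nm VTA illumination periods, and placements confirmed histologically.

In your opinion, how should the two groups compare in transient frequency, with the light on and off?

Your result depends first on where the opsin ends up. You are delivering about 6 × 10^9 particles, and 2 µL will spread through much of the VTA and probably into adjacent nigra, entering non-dopamine cells too. Double-floxed vectors can leak through rare recombination during production or weak transcription of the inverted cassette. To change your answer, though, that leak would have to put enough pump into many neighbouring cells to alter their firing. Halorhodopsin moves one chloride ion per photon and needs substantial expression, so trace leak should do little. Silencing local GABA neurons would also tend to disinhibit dopamine cells, which would oppose the expected suppression.

Next, follow the light. Some becomes heat, which your YFP group controls for, and almost none reaches the accumbens several millimetres away. Some dopamine neurons will be untransduced or too dimly lit, and will keep firing. Since the projection is overwhelmingly ipsilateral and you are recording on the injected side, this should leave some residual events without hiding the effect.

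Finally, follow the dopamine. Cocaine slows reuptake and raclopride blocks D2 feedback, making release from bursts larger and easier to detect, but neither drives the impulse-independent efflux that amphetamine does. Fewer spikes should therefore mean fewer transients, and raclopride cannot block a light-driven chloride pump. Slowed clearance will only blur the onset by a second or a few.

I would expect frequent transients at similar rates in both groups in the dark. With the light on, frequency should fall markedly in the halorhodopsin rats, probably not to zero, and recover afterwards, perhaps with a brief rebound. The YFP rats should show essentially no change. That group-by-light interaction would support a requirement for VTA dopamine neuron activity.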